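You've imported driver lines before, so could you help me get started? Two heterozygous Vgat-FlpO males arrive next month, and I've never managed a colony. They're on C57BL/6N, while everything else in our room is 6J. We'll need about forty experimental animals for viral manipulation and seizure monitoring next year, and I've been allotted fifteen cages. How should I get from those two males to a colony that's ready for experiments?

I'd cross to 6J and use littermate controls, since substrain affects seizure susceptibility.

1. Arrange quarantine, protocol coverage and Flp genotyping now.
2. Once cleared, confirm each male's genotype and give him two young 6J females. Keep both males until they've produced carriers.
3. Backcross carriers to 6J, allowing three months per generation. Two or three generations give roughly 75 to 88 percent 6J, so report the background as mixed. Use marker-assisted backcrossing if you must match existing 6J data.
4. Four months before surgery, set up four trios, leaving eleven cages for offspring. Forty heterozygotes takes about 100 pups with spares, or double for one sex.

Breed in staggered batches, since implanted mice often need single housing, and randomize carriers within litters to active or control virus. Noncarrier controls aren't enough, because carriers may seize after injection and implantation alone. Colonies may differ, so allow two weeks' recovery, then record at least a week of baseline video EEG before triggering any manipulation.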